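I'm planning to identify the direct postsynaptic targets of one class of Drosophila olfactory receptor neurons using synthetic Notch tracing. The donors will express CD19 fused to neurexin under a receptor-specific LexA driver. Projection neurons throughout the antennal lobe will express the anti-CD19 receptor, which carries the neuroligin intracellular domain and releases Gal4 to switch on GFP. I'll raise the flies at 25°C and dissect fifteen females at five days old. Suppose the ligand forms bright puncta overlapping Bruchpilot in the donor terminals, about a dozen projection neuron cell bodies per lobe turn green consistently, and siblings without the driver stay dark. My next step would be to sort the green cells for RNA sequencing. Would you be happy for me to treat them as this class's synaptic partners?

I first wonder whether the cells could turn green without the donors. Too much receptor can signal spontaneously, while too little misses real inputs. The dark siblings argue well against both spontaneous activation and leaky ligand expression. Transient developmental contacts worry me little, because olfactory receptor drivers generally switch on late, after glomerular targeting is largely complete.

Could the tracer create its own partners? The receptor carries only the intracellular part of neuroligin, so it lacks the surface that binds neurexin. Extra neurexin or CD19 binding might strengthen contacts, but late expression limits the scope for wholesale rewiring.

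Ligand dose is harder for me to dismiss. At low levels, it should stay concentrated at synapses but miss weak partners. At high levels, it recruits those partners but may spread along axons and terminal membranes, where mere contact can activate Notch. Bright puncta overlapping Bruchpilot show me where most ligand sits, without excluding a faint pool elsewhere. Gal4 amplification over several days could make that pool count, and the siblings cannot test this because they lack the ligand.

Does a dozen cells suggest that has happened? A typical glomerulus has only a few uniglomerular projection neurons, but some have more, and multiglomerular neurons could supply the rest. The number is therefore plausible, though its consistency cannot reassure me much, since neighbours are as stereotyped as partners. What helps is the anatomy. Projection neurons that branch substantially within a glomerulus generally do receive its receptor neurons' input, so contact there is good evidence. Labelled neurons confined to another glomerulus would indicate bystanders.

I would therefore follow the GFP dendrites in the brains already being imaged before sorting. If they converge on the donor glomerulus, allowing for sparse multiglomerular branches, with no separate dense tufts next door or along the axon route, I would sequence them as its likely projection neuron partners. I would then be fairly confident in that identification, without claiming the list is complete.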